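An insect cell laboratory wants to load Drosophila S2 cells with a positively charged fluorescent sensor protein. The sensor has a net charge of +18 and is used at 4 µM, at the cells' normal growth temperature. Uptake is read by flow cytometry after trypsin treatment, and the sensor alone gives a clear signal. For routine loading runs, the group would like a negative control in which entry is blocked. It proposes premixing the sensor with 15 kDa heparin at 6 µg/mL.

Start from what the cytometer counts. Fluorescence inside a cell comes from sensor that crossed the membrane directly, sensor endocytosed on its own, and sensor endocytosed in complexes. Heparin can reduce the first two by competing with surface heparan sulfate. However, long chains facing excess protein can build large aggregates that feed the third. The intended negative control could then be several times brighter than the sensor alone.

Whether protein is in excess follows from two numbers. The supply per chain is R = protein concentration in µM × chain mass in kDa ÷ heparin dose in µg/mL. Here R = 4 × 15 ÷ 6 = 10. The capacity per chain, n, comes from calorimetry or roughly from charge balance. Scaling from 55 charges per 12 kDa gives about 69 per chain, so n is 69/18, or about 4.

The proposed dose thus leaves sensor in excess. Setting R = n gives about 15 µg/mL, and setting R ≤ n/3, the starting point for competition, gives about 45 µg/mL or more.

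These ratios describe occupancy but contain no uptake rates, so they cannot fix the direction. Low doses sometimes inhibit, and results vary between labs. The evidence for enhancement is also narrow and comes from work at 37 °C, so it may not transfer to insect cultures. The essential step is therefore to titrate, using perhaps 0, 2, 6, 15, 45 and 100 µg/mL, before settling the control dose and replication.

Each requirement of the aggregate route then supplies a check. It needs particles, so compare sensor alone with low-dose and high-dose mixtures by dynamic light scattering, and dose cells without spinning or filtering. It needs endocytosis, so an enhancing dose should turn inhibitory at 4 °C, judged against equally cold sensor alone. It needs long chains, so a fragment of about 20 sugars should give neither particles nor enhancement.

Passing all three supports aggregate endocytosis. The extra brightness would not establish better cytosolic loading, because endosomes count too. Nor would it exclude a role for heparan sulfate, which heparinase treatment can test.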